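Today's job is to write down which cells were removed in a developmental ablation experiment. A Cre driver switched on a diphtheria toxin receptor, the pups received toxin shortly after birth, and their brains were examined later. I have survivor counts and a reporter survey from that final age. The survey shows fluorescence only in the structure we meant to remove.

What I need to know is who was vulnerable when the toxin went in. Permanent recombination doesn't guarantee lasting fluorescence, so cells that look negative now may belong to a population we partly killed. I'll survey the reporter at the dosing age and take weak label seriously, since a trace of receptor can suffice. I'll also follow dying cells and microglia every day to the endpoint. A delayed burst could fall between sparse samples, and I can't assume another driver's timing. Then I'll check each candidate's counts against toxin-treated Cre-negative littermates.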